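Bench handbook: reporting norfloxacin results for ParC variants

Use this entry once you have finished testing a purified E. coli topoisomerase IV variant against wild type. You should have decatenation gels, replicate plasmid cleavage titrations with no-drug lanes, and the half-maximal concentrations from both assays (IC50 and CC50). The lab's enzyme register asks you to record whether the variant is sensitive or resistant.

1. Match enzyme and DNA, and check drug-free activity, because weak preparations mimic resistance.
2. Plot linear DNA as a percentage of input through saturation. Scaling to each curve's maximum hides lost cleavage.
3. Subtract each enzyme's no-drug baseline from its plateau, since background breaks are not drug-induced.
4. Divide the variant's difference by the wild type's. A collapse supports resistance even with unchanged IC50 and lower CC50, because neither measures how many complexes are trapped.
5. Enter "sensitive" only when height and potency both hold. Without plateaus, normal midpoints mean "undetermined".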